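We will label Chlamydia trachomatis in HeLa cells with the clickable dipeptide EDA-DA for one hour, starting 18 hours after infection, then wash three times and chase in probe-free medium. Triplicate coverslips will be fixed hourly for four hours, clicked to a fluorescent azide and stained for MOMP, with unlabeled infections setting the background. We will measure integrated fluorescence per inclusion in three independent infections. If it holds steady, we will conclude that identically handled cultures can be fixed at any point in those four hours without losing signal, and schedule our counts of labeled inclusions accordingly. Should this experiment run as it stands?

A covalent cell wall label would ordinarily be expected to persist for a few hours. Chlamydia could behave differently, because it makes a narrow, actively remodeled peptidoglycan ring at the division site instead of a lasting sacculus. At 18 hours its reticulate bodies are dividing, so the signal may well fall during the chase. That is exactly what the experiment measures, however, and the scheduling decision is conditional on the result.

The more important issue is whether a flat curve could mislead. Probe retained in host cells, or recycled by the bacteria, might keep labeling new peptidoglycan while older material is removed. That would undermine a claim that the peptidoglycan is stable. The proposed conclusion is only that identically handled cultures retain signal, and any replenishment should occur in those cultures too.

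Division could also spread label among more bacteria, but the descendants remain within the same inclusion, so integrated fluorescence accommodates this. Inclusion growth could add background, which the unlabeled infections allow to be estimated. Fusion of inclusions could pool their signals, but it requires multiply infected cells and is unlikely to offset substantial decay consistently across hourly samples in three infections.

Finally, measuring only visibly labeled inclusions could conceal those that had faded completely. MOMP staining identifies inclusions independently of the probe, so these remain available for measurement. Clicking after fixation also means that the fluorophore cannot bleach during the chase, and separate coverslips avoid repeated imaging.

The experiment should run as it stands. A steady signal is not assured, but if one is observed, it would give good grounds for fixing identically handled cultures anywhere within the tested window.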